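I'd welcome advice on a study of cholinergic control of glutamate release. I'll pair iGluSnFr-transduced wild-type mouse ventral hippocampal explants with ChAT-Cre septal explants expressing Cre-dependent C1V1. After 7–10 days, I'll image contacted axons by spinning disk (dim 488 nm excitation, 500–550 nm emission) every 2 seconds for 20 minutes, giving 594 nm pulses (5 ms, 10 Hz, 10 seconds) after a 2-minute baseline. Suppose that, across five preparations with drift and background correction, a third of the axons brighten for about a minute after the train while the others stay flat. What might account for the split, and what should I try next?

Only the septal cholinergic neurons carry an opsin, which matters when asking whether light alone could cause the brightening. The hippocampal axons have no C1V1, iGluSnFr barely absorbs at 594 nm, and your train totals just half a second of light. Stray light would vanish with the pulses. The dim 488 nm imaging can weakly activate C1V1, but it runs unchanged throughout, so it wouldn't explain a minute-long, train-locked rise in only some axons.

The likely explanation is acetylcholine-evoked glutamate release, with the split reflecting differences in presynaptic receptors or in effective cholinergic input. A visible contact needn't be a working release site, and C1V1 expression varies between fibres. Presynaptic α7 nicotinic receptors are good candidates, because their calcium entry can recruit internal stores and prolong release.

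Next, restimulate to see whether the same axons respond, then try methyllycaconitine for α7, dihydro-β-erythroidine for β2-containing receptors, and atropine for muscarinic receptors. Finally, puff on nicotine or acetylcholine. Flat axons that now respond probably lacked effective input, while those staying flat probably lack the receptors.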